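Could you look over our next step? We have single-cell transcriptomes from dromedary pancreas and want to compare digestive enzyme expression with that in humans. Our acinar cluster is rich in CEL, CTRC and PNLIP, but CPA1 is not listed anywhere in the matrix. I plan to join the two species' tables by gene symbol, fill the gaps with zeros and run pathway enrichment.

That join would report that camels express no CPA1, and could credit its counts to an unrelated pathway. Imperfect annotations sometimes give a gene another gene's valid symbol, which name matching cannot detect. Sort your acinar markers by fold change and pick out strong ones with implausible names. Retrieve their proteins from your reference and align them with human carboxypeptidases, looking for about 420 residues, conserved zinc-binding residues and CPA1 as the closest match. Remap a convincing candidate that coincides with CEL before joining. Otherwise, enter CPA1 as unmeasured.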